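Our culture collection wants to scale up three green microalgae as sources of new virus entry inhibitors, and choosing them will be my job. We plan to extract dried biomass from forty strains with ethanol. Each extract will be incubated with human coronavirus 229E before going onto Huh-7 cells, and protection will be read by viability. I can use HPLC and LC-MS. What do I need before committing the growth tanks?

Green algae are rich in chlorophyll, which can break down to pheophorbide A. In leaf extracts, traces of that pigment can explain all the protection in SARS-CoV-2 pretreatment assays. If that holds here, a simple ranking could fill our tanks for a known compound, while rejecting every pigmented extract could lose good strains. Laboratories have reached differing results, so I'll settle it in our system.

I'll quantify the pigment by HPLC at 650 nm, with extracts injected at 10 mg/mL and standards spanning about 0.06–15 µg/mL. Next I'll test pure compound across the levels in our best extracts, keeping lighting identical. It's a photosensitizer, so I also want a rigorously shielded plate. Lower protection there means standardizing lighting, and otherwise our handling stays. If the compound is inactive as we usually work, I'll choose by protection.

If it's active, I'll try this first:

1. I'll establish its curve in three independent runs, from negligible to full protection.
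2. I'll test each extract at five doses from about 2 to 100 µg/mL. Protection is (sample − virus control) / (cell control − virus control). Virus-free extract wells will identify toxic doses to exclude and any signal boost that could inflate protection.
3. I'll multiply dose by pigment mass fraction and look up predicted protection. Near 100%, I'll dilute further so that other actives can show.
4. I'll retain extracts protecting above 80% and significantly above prediction, corrected for multiple comparisons. With negligible pigment, the comparison is against zero, with noise of about ten percentage points.
5. I'll repeat the comparison after small-scale partitioning and fractionation, as the pigment collects in certain fractions. LC-MS will show features enriched in fractions with excess protection relative to their neighbors, and I'll look at whether those are other chlorophyll derivatives.

The tanks then go to strongly protective strains whose excess holds up in an independent run.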